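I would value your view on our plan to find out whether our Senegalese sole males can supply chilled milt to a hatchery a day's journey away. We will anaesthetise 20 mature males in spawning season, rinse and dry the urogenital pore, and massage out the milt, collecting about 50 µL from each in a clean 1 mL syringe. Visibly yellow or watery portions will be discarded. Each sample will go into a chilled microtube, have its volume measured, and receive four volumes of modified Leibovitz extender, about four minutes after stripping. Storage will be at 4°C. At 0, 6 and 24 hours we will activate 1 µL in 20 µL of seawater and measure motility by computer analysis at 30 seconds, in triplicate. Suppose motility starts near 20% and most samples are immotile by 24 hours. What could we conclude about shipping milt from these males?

A fall from 20% to almost nothing would be hard to blame on the measurement. Twenty volumes of seawater should overwhelm the extender and activate the sperm, and triplicate readings at a fixed 30 seconds make the time points comparable. Twenty males in season also make a few poor individuals an unlikely explanation. Modified Leibovitz at 4°C is a reasonable storage choice. Low starting motility is plausible in sole, but it cannot tell you whether the cells were poor inside the fish or were harmed on the way out.

What else does the massage deliver? The bladder empties at the same pore, so the pressure that yields more milt can also expel urine. With only 50 µL collected, a few microlitres is a substantial fraction. Rinsing and drying remove seawater from the outside, and discarding yellow or watery portions removes obvious contamination, but pale urine mixed into milt can pass both steps.

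That urine alters the pH and ionic conditions that keep sperm quiescent and healthy, and may activate some prematurely. Their swimming lasts only a minute or two, so four minutes before dilution is long enough to matter. Extender added afterwards can limit further injury but cannot be relied on to undo it. Even your zero-hour reading comes after this exposure, and every sample shares it. You could therefore see low initial motility and poor survival consistently in males whose sperm would travel adequately if protected sooner.

You could conclude that milt collected this way does not keep for a day, but not that these males cannot supply the hatchery. I consider urine a strong suspect, though I cannot promise that earlier dilution will rescue enough motility. Before deciding about shipping, collect two portions from each male, alternating their order, one as planned and one directly into a syringe preloaded with chilled extender. Bring both to the same final dilution, and let their motility at 24 hours guide the decision.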